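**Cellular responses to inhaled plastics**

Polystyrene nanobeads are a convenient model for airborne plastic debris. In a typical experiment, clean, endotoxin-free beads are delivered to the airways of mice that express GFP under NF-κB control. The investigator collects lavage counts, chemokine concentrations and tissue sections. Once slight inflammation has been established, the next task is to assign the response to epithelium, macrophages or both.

Base this assignment on transcripts in separated cells. After so gentle a stimulus, anti-GFP staining can be negative throughout an inflamed lung, even alongside an excellent LPS control. Limited sensitivity is the presumed cause. How widely this applies is uncertain, and retaining some sections lets you check your own line against qPCR.

First locate the peak of whole-lung chemokine expression. At that time, lavage, perfuse and digest with dispase, making four or more independent preparations each for beads, vehicle and LPS. Separate the CD45-positive cells, deplete fibroblasts from the remainder, and verify type II cells with pro-surfactant protein C. Sort macrophages from lavage, including earlier harvests, so that neutrophil RNA cannot imitate activation.

Assay Cxcl1, Cxcl2, Cxcl5, Tnf, Nfkbia and Nfkbiz by qPCR. With ΔCt defined as target Ct minus the mean Ct of Actb and Hprt, induction within a population is 2^(vehicle ΔCt − bead ΔCt). Reproducible induction of several genes identifies a responder whether or not it stains. Since the verdict needs no reporter, wild-type mice serve equally well.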